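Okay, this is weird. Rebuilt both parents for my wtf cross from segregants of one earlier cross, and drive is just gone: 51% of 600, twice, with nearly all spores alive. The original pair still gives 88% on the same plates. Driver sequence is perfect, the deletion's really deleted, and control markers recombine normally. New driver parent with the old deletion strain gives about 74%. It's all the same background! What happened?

My best bet is that a suppressor was segregating in that earlier cross and both new parents inherited it, most likely another wtf gene making a compatible antidote. With it in both parents, every spore is protected, giving 51% and good viability. With it in one, you get partial drive, and the original pair presumably lacks it. Even within one background, gene conversion during an ordinary cross can copy part of the driver into a paralog and turn it into a matching antidote, leaving the driver itself perfect. A stray second copy of the driver would behave similarly, so check that your deletion test would detect one elsewhere.

Sanger sequence the driver's closest paralogs in all four parents, starting with antidote-only genes and using primers in unique flanking DNA. Look for driver sequence or changed repeat counts shared by the new parents, especially in the last exon. A match is only a candidate, so delete it in both and see whether drive returns.

An unlinked antidote protecting only the spores that inherit it predicts about 64% in your mixed cross. If 74% holds up with large counts, it suggests linkage to the driver (about 25% recombination) or incomplete protection. The less likely alternative is two separate changes, with weakened drive in the new driver parent and resistance in the new deletion parent.

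Run all four old and new pairings together, counting at least 300 spores each. The missing one, old driver by new deletion, tells you most. Reduced drive confirms that the new deletion parent carries protection, with about 64% fitting an unlinked suppressor, 56% fitting the linkage above, and 50% suggesting one tightly linked to the deletion or acting throughout the ascus. A full 88% would point instead to something recessive that both new parents share. Dissect 20 to 30 tetrads from the mixed crosses too, since an unlinked antidote should rescue about half the deletion spores.

To get working again, introduce the markers you need into the original pair by transformation, or backcross to the originals and test several segregants for full drive before freezing them. If the paralogs are unchanged, test a dozen or so deletion siblings against the old driver and compare protected with sensitive ones. Use long reads, because short reads map poorly among wtf genes. Keep the new strains, as the suppressor may be a result in itself.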